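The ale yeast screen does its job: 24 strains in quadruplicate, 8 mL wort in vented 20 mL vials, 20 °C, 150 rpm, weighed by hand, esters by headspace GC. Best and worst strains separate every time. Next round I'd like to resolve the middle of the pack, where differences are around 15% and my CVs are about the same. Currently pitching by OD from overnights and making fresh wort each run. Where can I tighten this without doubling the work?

I'd start with pitching, shaking and the GC measurement. With a 15% CV and four replicates, you can reliably detect only differences of about 35%. Resolving 15% needs a CV near 6%, or around 17 replicates at your present scatter.

First, find out where the noise is by pooling some finished beer and running six to eight separately prepared headspace vials across a normal sequence. If their CV is 10% or more, work on the assay first. If it's 5% or less, most of the variation comes from the ferments.

For the assay, chill before opening, keep sample volume, salt and equilibration time fixed, and cap each vial immediately. Add an internal standard if you don't already, ideally deuterated esters if you have MS detection. Randomise the injection order and run a pooled sample every ten or so injections to track drift.

For the ferments, pitch by viable cell count, around 10 million cells/mL for 12 °P wort, because cell size and flocculation distort OD between strains. Grow starters for a fixed 48 hours so they're in a similar state, disperse clumps in the counting sample with EDTA, and establish an OD conversion once per strain. After that, you can keep using OD. This mainly removes strain bias, while mixing just before each pitch reduces replicate scatter.

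Try leaving the vials static, too. Shaking small vented vials can worsen replicate agreement, probably through oxygen uptake, especially at low fills. This varies between labs and may not carry over from grape juice to wort, so first compare four strains, including a flocculent one, in six shaken and six static vials each. Judge by ester CVs, since mean weight loss curves can hide the problem, and switch if the static vials agree better and still attenuate fully. Expect them to take longer.

Make one batch of wort for the whole series and freeze it in single-run portions, which saves work and reduces variation between runs. Aerate it consistently and use identical fills and vents, since oxygen strongly suppresses acetate esters. Randomise vial positions and harvest at a consistent interval after weight loss levels off, as shaken, vented vials keep losing volatiles.

Finally, spend the same 96 vials on fewer strains. Ten middle strains plus a high and a low reference gives you eight replicates each, best split across two runs with independent starters and analysed with run as a block. At a CV of 8 to 10%, that puts 15% differences within reach, though close neighbours will still tie.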